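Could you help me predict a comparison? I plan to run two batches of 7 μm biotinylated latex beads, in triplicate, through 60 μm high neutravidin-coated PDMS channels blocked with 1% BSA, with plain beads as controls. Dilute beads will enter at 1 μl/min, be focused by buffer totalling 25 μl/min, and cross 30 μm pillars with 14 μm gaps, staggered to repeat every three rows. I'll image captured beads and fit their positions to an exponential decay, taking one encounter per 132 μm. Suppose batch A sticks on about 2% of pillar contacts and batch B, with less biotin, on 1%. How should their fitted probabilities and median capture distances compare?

If I imagine getting the wrong answer despite clean plain-bead controls, I first suspect the conversion from distance to contacts, which those controls never test. This array resembles a deterministic lateral displacement device, where large beads bump at every row. With 14 μm gaps and a one-third shift, I estimate a critical diameter of roughly 11–12 μm. Your 7 μm beads should therefore zigzag, passing close to a pillar about once per three 44 μm rows, which matches your 132 μm. Some approaches may miss, but that would lower both fitted probabilities similarly and preserve their ratio.

Next I wonder whether captured beads could obstruct the focused stream and trap later arrivals. Plain beads would never seed such clusters. One bead spans half a gap, but clusters would need to account for a substantial share of captures to obscure a twofold difference. With dilute beads and modest loading, I think that unlikely, and your images would reveal it.

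Finally, beads that exit uncaptured are missing from the distribution. A 20 mm array, for example, would lose roughly 5% of A and 22% of B. That shortens the raw medians, but leaves the decay slopes intact.

I therefore expect fitted probabilities near 0.02 for A and 0.01 for B. The decay lengths should be about 6.5 and 13.1 mm, giving median capture distances of about 4.5 and 9.1 mm, so B travels twice as far. I would take those medians from fits over the imaged length.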